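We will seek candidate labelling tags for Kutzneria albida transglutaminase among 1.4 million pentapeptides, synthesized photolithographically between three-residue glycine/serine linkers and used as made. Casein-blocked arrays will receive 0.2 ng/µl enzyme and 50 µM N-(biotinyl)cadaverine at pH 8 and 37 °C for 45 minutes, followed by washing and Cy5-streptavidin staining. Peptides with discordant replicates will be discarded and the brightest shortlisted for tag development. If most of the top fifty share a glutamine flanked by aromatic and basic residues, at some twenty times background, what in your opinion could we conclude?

Let's think about what sets brightness. Our peptides are tethered and unpurified, so synthesis yield and accessibility contribute alongside enzyme preference. Those effects could readily reshuffle the top fifty, and replicates would share any sequence-dependent bias. But to invent the motif, they would have to produce a twentyfold signal specifically around glutamine, the residue this enzyme modifies. With common flexible linkers and many different sequences agreeing, that is unlikely.

Could the stain bind directly? Aromatic and basic peptides can attract Cy5-streptavidin, but general stickiness wouldn't require glutamine. The streptavidin-binding HPQ motif does contain it, so we should flag any such sequences, and a no-enzyme array would settle doubtful spots. The pattern described fits transamidation much better.

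We can reasonably conclude that, on this array, the enzyme prefers glutamine in an aromatic and basic context, and that we have a credible shortlist of candidate tags. We haven't established that the brightest is the fastest in solution, or that twenty times background means twenty times the rate. Next we would test several as purified soluble peptides with glutamine-substituted controls, then confirm site-specific labelling on a fusion protein.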